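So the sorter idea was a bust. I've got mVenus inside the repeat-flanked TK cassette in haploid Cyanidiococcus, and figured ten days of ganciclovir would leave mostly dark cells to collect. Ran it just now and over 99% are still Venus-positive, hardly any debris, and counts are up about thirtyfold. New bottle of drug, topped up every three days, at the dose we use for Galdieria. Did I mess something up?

Probably not. Ganciclovir works in Galdieria but barely inhibits Cyanidiococcus carrying HSVtk, so cells with the cassette keep dividing and swamp the rare recombinants. That fits your thirtyfold growth with little debris.

1. Switch to 5-fluoro-2′-deoxyuridine (5-FdU, floxuridine), which TK converts into a thymidylate synthase inhibitor. Use 10 µg/mL in chloramphenicol-free medium. The dose may vary by strain, so test twofold steps around it, alongside untreated cells and the TK-free parent.
2. By day 7, most cassette-bearing cells should be dead while the parent survives. Keep the apparently dead culture, since recombinants grow out around day 21.
3. If no dose separates the strains, TK may be weakly expressed or mutated, which Venus won't reveal. Sequence TK and try another transformant.

The sorter could still work, since even 0.1% dark cells is plenty. Gate on chlorophyll-positive, Venus-negative singlets using the parent, regrow, sort again into single wells, and confirm excision by PCR.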